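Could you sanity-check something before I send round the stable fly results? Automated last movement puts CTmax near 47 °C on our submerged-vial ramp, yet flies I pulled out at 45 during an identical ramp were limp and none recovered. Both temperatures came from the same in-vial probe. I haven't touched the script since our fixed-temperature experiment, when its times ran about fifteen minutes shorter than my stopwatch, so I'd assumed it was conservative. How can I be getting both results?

Most likely the script is counting noise as movement after the flies have collapsed, so hold off sending the 47 °C figure. It can err both ways: faint twitches fall below its threshold, giving early times at a fixed temperature, while a single false detection after coma inflates CTmax. A long ramp in warming water probably produces noise that your old threshold doesn't cover.

To check, watch about ten videos from 42 °C through to the scored endpoint, looking for these causes:

1. If the fly is motionless, look for bubbles, debris, flicker, condensation or vial shake. Tighten the detection region and set the threshold above the noise at the hot end.
2. If legs slowly curl or twitch on a fallen fly, you're scoring heat rigor or terminal spasms. Require a sustained bout of movement or displacement of the whole body.
3. If the frame shows true collapse, check the conversion to temperature, especially frame rate and start offset left over from the old experiment. At 0.25 °C per minute, eight minutes accounts for 2 °C. Match timestamps directly to the probe log.

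One ramp with freshly killed flies and empty vials will confirm an artefact: signals only from dead flies mean passive body movement, while signals from both implicate the rig.

Your recordings should still be usable. Validate the revised script separately for each assay type against 20 to 30 flies scored blind for loss of posture, or score them all manually if agreement stays poor. Expect CTmax below 45 °C.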